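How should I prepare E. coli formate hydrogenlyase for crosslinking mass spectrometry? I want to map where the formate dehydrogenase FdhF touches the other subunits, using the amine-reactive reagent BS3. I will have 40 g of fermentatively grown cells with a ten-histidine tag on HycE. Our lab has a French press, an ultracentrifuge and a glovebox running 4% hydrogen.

Best answer: You'll be recording contacts only after isolating the assembly, so they have to survive the isolation. Separations often release peripheral components while leaving a convincing core. For example, splitting ribosomes with EDTA also frees the protein RPS10, making a true ribosomal protein appear unbound. If FdhF leaves before you add BS3, you'll get plenty of core crosslinks and could mistake the missing ones for missing contacts.

What you couldn't guess is that the glovebox is the wrong place for this job. Under hydrogen the complex comes out highly active but with mere traces of FdhF. Reduction of a metal site in HycF may be responsible, though that is unproven. In air, part of the FdhF stays on.

Work in air from lysis through crosslinking, starting with 10–20 g of cells. Use 20 mM HEPES at pH 7.5, 200 mM NaCl and 1 mM DTT. HEPES replaces the usual Tris, which consumes BS3, so confirm retention in it by checking that the 80 kDa band co-elutes with the Hyc subunits and is FdhF by mass spectrometry. Look for links to HycB and HycF, and interpret those near the air-damaged nickel-iron site cautiously.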